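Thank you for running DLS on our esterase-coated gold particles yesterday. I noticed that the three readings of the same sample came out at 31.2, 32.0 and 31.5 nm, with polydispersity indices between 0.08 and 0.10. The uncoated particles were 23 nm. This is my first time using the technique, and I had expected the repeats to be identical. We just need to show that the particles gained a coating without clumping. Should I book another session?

No, you don't need another session. Those are good results, and they show what you need.

DLS estimates size from fluctuations in the light scattered by randomly moving particles, so repeats always differ slightly. Yours have a relative standard deviation of about 1.3%, which is normal for a well-behaved sample.

The diameter rose by about 8.6 nm, corresponding to a layer roughly 4 nm thick, which is reasonable for a single coat of esterase. That assumes the 23 nm value also came from DLS, since electron microscopy gives smaller sizes. Polydispersity indices of 0.08 to 0.10 indicate a narrow distribution. Clumping would usually give a larger size jump and higher polydispersity, and DLS is especially sensitive to it because large objects scatter so strongly.

You could report it as: "The hydrodynamic diameter increased from 23 nm to 31.6 ± 0.4 nm after coating (mean ± SD of three readings of one sample, PDI 0.08 to 0.10), consistent with a protein layer and no appreciable aggregation." An overlay of the coated and uncoated intensity distributions from the existing files would make a good figure.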